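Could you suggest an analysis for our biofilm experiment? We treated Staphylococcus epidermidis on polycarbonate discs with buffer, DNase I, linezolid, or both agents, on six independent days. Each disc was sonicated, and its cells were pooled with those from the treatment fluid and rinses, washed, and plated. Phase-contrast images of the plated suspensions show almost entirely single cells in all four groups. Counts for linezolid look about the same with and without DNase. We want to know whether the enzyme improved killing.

Go ahead with the ordinary comparison. Colony counts can hide killing when an enzyme breaks up clumps that remain intact in other groups, giving more colonies per survivor. Your images show single cells throughout, so a colony means the same thing in every group.

For each day, subtract the log10 count for linezolid from that for the combination. Report the mean difference with its paired 95% confidence interval. If the interval includes zero, conclude that there was no detectable extra killing, and use its lower limit to say how much benefit remains plausible.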